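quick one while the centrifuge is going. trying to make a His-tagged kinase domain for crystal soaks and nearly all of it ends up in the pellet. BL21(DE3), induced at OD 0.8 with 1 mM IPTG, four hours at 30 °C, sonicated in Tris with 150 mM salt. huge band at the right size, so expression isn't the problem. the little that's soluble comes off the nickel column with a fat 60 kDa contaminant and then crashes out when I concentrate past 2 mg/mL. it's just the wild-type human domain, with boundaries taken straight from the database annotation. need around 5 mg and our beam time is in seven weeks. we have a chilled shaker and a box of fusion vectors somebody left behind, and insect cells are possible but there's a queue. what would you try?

I'd induce colder first, since the domain is probably being made faster than it can fold. Grow to OD 0.6, chill, and induce with 0.1 to 0.2 mM IPTG overnight at 16 to 18 °C. The 60 kDa band is likely GroEL clinging to misfolded protein. Join the insect cell queue today too, as baculovirus takes about a month.

In parallel, I'd tackle these:

- Annotated boundaries often clip essential helices. Copy a crystallised construct of your kinase or a close relative, or try three or four with 10 to 30 extra residues, guided by AlphaFold. Use His-SUMO or cleavable His-MBP if the box has them.
- The buffer may be encouraging aggregation. Try 50 mM HEPES pH 7.5, 500 mM NaCl, 10% glycerol and 0.5 mM TCEP.
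- Active kinases can autophosphorylate unevenly. If intact mass shows this, coexpress lambda phosphatase, or YopH for a tyrosine kinase.

Compare 50 mL cultures and scale up whatever stays soluble after cleavage and gives a clean gel filtration peak. An on-column wash with 5 mM ATP and 10 mM magnesium chloride helps remove GroEL.

Adding ligand before concentrating often prevents crashing, but choose something you can soak out, such as ADP with magnesium. If nothing behaves by week two, commit to insect cells or buy protein, leaving time to grow crystals.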